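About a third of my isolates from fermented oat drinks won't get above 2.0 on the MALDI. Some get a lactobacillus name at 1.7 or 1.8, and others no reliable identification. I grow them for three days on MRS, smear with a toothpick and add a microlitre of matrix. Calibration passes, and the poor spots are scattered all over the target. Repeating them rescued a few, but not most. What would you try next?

My best bet is incomplete lysis. Lactobacilli have tough walls, and matrix alone often releases too little protein. Make a thin smear, add 1 µL of 70% formic acid, let it dry completely, then add 1 µL of HCCA matrix. Spot in duplicate and avoid picking up agar.

If that isn't enough, these are the likely reasons, in order:

- The cultures are too old. Three days can give poorer spectra, so subculture and test at 24 to 48 hours. Anaerobic incubation helps slow growers.
- Slime or medium is interfering. Many cereal isolates make exopolysaccharide, and washing followed by tube extraction usually helps.
- The species is poorly represented in your library. Suspect this when strong, peak-rich spectra still score badly, and check for an update.

For tube extraction:

- Suspend a 1 µL loopful in 300 µL of water and add 900 µL of ethanol.
- Spin for two minutes at about 13,000 g, decant, spin again and pipette off the remainder.
- Air-dry the pellet thoroughly, since residual ethanol weakens the extraction.
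- Resuspend in 20 µL of 70% formic acid, mix in 20 µL of acetonitrile and spin again.
- Spot 1 µL of supernatant, dry and overlay with matrix.

The quickest way to separate these causes is to take six poor isolates and one good one, and run fresh cultures by plain smear, formic acid overlay and tube extraction on one target. If the plain smears recover, age was the problem. If only the treated spots improve, use the simplest preparation that works.

Give any remaining failures a Gram stain and catalase test, and restreak for purity, since yeasts also grow on MRS and mixed colonies score poorly. Send pure bacterial isolates with good spectra but no match for 16S sequencing, adding pheS for close relatives. Once they are named, add them to an in-house library so they are recognised next time.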